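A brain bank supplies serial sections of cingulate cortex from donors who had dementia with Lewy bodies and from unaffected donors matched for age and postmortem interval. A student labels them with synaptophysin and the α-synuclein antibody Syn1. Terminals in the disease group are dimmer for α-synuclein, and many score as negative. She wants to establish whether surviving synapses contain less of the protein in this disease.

**1. Why can't her images settle the matter?**

The protein aggregates in this disease, and Syn1's target, residues 91–99, may become inaccessible in aggregates. Hidden protein and absent protein would both stain weakly.

**2. What should she do next?**

Above all, she should compare Syn1 with a validated antibody against a remote site, such as residues 130–140. She stains neighboring sections from every donor with synaptophysin plus one antibody each, and a third for pSer129. She identifies and counts terminals by synaptophysin alone, subtracts background from their synuclein signal, and averages by donor. Each antibody's percent loss is 100 × (1 − disease mean / unaffected mean). Positive fractions require fixed cutoffs from each antibody's own negative control.

**3. Suppose both signals weaken, but only Syn1 leaves most terminals negative. What follows?**

Partial depletion is supported, and she should emphasize both intensity estimates without describing terminals as empty. Masking is plausible but unestablished, so she should vary the cutoffs and check that both antibodies label unaffected tissue comparably. Truncation can also weaken C-terminal staining.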